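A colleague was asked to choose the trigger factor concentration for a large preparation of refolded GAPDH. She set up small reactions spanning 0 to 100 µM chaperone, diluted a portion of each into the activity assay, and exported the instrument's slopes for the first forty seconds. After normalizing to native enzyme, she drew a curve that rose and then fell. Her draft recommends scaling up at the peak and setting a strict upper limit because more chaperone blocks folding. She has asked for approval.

Neither the optimum nor the limit can be approved yet, because both depend on treating early activity as total recovery. Trigger factor can hold GAPDH subunits that are close to native, and it continues to compete with their assembly after dilution. Higher doses prolong this delay, which can shift the apparent peak toward too little chaperone.

She should repeat the assays at matched enzyme concentration and dilution, using the 100 µM reaction to find how long the rate takes to level off. Acceleration can continue beyond ten minutes, so she should allow 30–60 minutes at first and supply enough substrate. For each curve separately, she should fit the steepest sustained linear region and subtract the blank slope. Dividing by the corresponding native value and multiplying by 100 gives the yield.

She can then choose a concentration from the new curve, listing lag times alongside it because the preparation will also need to assemble before use. Some decline may remain at large excess, since delayed assembly is not known to account for all of it.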